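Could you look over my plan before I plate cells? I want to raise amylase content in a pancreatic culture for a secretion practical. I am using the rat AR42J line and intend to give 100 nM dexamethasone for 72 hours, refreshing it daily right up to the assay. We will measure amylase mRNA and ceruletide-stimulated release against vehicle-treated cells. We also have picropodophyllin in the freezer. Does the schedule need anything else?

Your schedule is fine, so keep dexamethasone present until the assay. Timing becomes a concern when duct-like organoids expanded from mouse acini are being returned to an acinar state over eight days. There, dexamethasone and picropodophyllin start the process but must come out on day 4 to permit strong enzyme induction. You are using AR42J, a tumor line in which two to three days of uninterrupted dexamethasone is the established way to increase amylase and secretory granules. You have no reason to add a withdrawal phase or picropodophyllin.

1. Seed the wells equally and let the cells attach overnight.
2. Treat for 72 hours as planned, matching the solvent concentration in the controls.
3. Collect RNA from one set of wells and normalize amylase to a stable reference gene.
4. Rinse a second set into assay buffer and incubate for 30 minutes with or without ceruletide.
5. Measure amylase in both buffer and lysate.

Report secretion as a percentage of total enzyme. Normalize enzyme content to protein or DNA, because dexamethasone slows the growth of these cells.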